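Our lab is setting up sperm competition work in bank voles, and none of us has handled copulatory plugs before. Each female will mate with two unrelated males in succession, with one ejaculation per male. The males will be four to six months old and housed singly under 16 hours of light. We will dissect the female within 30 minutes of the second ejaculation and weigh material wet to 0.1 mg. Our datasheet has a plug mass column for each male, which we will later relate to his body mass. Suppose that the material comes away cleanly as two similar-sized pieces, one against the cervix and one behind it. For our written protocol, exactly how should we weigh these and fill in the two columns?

Can I simply give the cervical piece to the first male and the rear piece to the second? That assumes each male left one piece and that both stayed in place, so I need to consider what the second mating does to the first plug.

Does it merely add material? Probably not. Male voles intromit repeatedly before ejaculating, and in rodents this can loosen or remove an earlier plug. Both pieces could therefore be the second male's, having set in two parts or separated during dissection. Alternatively, the front one could be just a remnant of the first male's plug.

Do clean separation and similar size rule that out? No, because one plug parting at a weak plane could look the same. One ejaculation per male limits what was deposited, but doesn't tell me what stayed.

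Could timing or weighing mislead me instead? Thirty minutes leaves little time for breakdown, prompt weighing limits drying, and 0.1 mg is ample resolution. Ownership is the unresolved problem, and a mistake there would pair one male's plug with his rival's body mass.

Would genotyping settle it? Unrelated males should be distinguishable, but the DNA comes from cells, while the mass is mostly gland secretion. The first male's sperm could be trapped in the second male's plug.

So what would I write? "Photograph the pieces in place. Remove each, clear adhering fluid in a standard way, and immediately weigh it to 0.1 mg in its own tared, capped tube. Record cervical piece mass, rear piece mass and their total against the female. Enter NA, origin undetermined, in both male columns. For the body mass analysis, mate each male once with a separate, unmated female and weigh all plug material at the same interval, noting the number of pieces."

I suspect much of the double-mating material will be the second male's, though that is uncertain. I am confident that position alone cannot fill those columns.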